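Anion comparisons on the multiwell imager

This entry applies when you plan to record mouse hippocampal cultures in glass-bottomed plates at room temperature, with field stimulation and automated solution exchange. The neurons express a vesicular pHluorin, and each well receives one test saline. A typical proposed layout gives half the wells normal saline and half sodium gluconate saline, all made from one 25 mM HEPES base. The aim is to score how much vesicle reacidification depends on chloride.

1. Divide the plate among five conditions. Use chloride and gluconate at both 5 and 25 mM HEPES, plus methanesulfonate at 25 mM. This is the essential step. Gluconate in 25 mM HEPES leaves glutamatergic vesicles partly acidified, although low chloride alone does not. Chloride wells recover fully in that buffer, so a shared base still gives a misleading comparison.

2. Replace the entire 119 mM NaCl with the substitute's sodium salt and adjust to pH 7.3. Every substituted well then holds 10.5 mM chloride, so differences among them cannot reflect the chloride concentration. Do not choose iodide, as reacidification carries on unchanged in it.

3. Schedule each exchange shortly before that well is imaged. This keeps exposure brief and equal across the plate.

4. Score glutamatergic boutons separately. Whole-well averages include GABAergic boutons, which recover normally despite substitution.

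5. Scale traces to the end of stimulation and fit their final level. This distinguishes how far recovery goes from how long it takes.

6. Measure rates on sister cultures with fast perfusion. Immediately after stimulation, apply pH 5.25 saline with 45 mM MES in place of HEPES, and fit the decay of the signal that survives. Include an unstimulated quench. This separates acidification from retrieval and should give a time constant of roughly 5 seconds in chloride.

7. Read each condition against chloride wells with the same HEPES, then act on the pattern. If all substituted wells stay elevated, test retrieval and measure free calcium before claiming that chloride is required, since reporter stranded on the surface also stays bright. If only high-buffer gluconate stays elevated, as expected, exclude that plateau from the chloride score and report the slowing shared by methanesulfonate and low-buffer gluconate.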